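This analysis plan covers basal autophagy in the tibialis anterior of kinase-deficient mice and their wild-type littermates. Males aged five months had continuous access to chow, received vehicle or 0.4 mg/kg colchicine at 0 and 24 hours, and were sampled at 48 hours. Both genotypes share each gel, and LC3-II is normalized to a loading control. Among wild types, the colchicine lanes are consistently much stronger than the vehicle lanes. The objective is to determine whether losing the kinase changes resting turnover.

Proceed with the standard fed-only analysis. Calculate each genotype's flux as mean LC3-II with colchicine minus mean LC3-II with vehicle, and test the genotype-by-colchicine interaction.

This regimen usually raises LC3-II in fed muscle, but laboratories differ, so every colony needs its wild-type response checked. An absent rise could conceal a genotype effect and would call for arms fasted during treatment, never a higher dose, as 0.6 mg/kg can be fatal. A question about induced flux would also require fasting. Here the wild types clearly respond and the objective concerns basal turnover, so the existing groups suffice.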